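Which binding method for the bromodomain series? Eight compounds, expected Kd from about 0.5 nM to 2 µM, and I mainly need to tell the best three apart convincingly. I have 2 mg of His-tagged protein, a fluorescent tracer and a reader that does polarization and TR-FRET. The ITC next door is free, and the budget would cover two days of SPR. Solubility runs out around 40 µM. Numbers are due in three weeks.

I'd run all eight by TR-FRET competition, then spend the SPR days on the best three. TR-FRET works with very little protein, which helps with tight binders, and SPR adds independent affinities and off-rates. Polarization usually needs enough protein that your best compounds would all look alike.

- In week one, measure the tracer's Kd using a terbium anti-His donor and about 1 nM protein, or less if the signal allows. Start with 50 mM HEPES pH 7.5, 150 mM NaCl, 0.01% Tween 20, 0.05% BSA and constant DMSO at 0.5% or below, since DMSO binds bromodomains.
- Run 12-point, threefold dilutions in duplicate on three days, from 30 µM for weak compounds and 1 µM for strong ones. Read at one and three hours to check equilibration. If the leaders' IC50s approach the protein concentration, halve the protein or raise the tracer to five to ten times its Kd, and fit with a model that allows for depletion.
- In week two, run single-cycle SPR with five concentrations, roughly 0.3 to 30 nM, at 50 µL/min or more, with 20 to 30 minutes of dissociation. Include blank cycles and solvent correction. Capture by the His tag and then couple covalently, because drift from plain NTA capture obscures slow off-rates. Aim for a maximum response of 10 to 30 RU, and repeat on a fresh surface on day two.
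- Keep week three for repeats and analysis. Report 95% confidence intervals, and treat differences under about twofold as ties unless both methods reproduce them.

Direct ITC won't reliably separate Kds near 1 nM, but it is a good check on a mid-range compound. Given your solubility, put 10 µM compound in the cell and 100 µM protein in the syringe. If SPR fails, displacement ITC against a weaker compound is your fallback.

Book the SPR now, and verify the leaders' stock concentrations, ideally by quantitative NMR, since any error there biases both methods equally.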